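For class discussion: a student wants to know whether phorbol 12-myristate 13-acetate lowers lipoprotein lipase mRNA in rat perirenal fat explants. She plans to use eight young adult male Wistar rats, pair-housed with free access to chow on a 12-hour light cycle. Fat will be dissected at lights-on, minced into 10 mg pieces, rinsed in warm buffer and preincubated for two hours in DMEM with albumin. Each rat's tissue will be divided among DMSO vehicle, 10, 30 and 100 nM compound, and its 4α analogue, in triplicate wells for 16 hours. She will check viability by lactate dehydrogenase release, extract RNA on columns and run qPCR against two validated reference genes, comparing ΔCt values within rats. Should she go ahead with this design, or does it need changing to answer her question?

We can begin with the message as it sits in the rat. Lipoprotein lipase expression varies with feeding and time of day, but all the animals are sampled at lights-on after a night of free feeding, and each supplies its own control. Once the fat is minced, wound signals and the loss of insulin may lower the transcript without any drug. Could it fall so far that we miss a further drop? That seems unlikely, because it is abundant in fat, qPCR has a wide range, and the vehicle wells undergo the same drift.

Now we consider where the compound goes. It is lipophilic, so some will bind albumin or enter fat droplets, leaving less than the nominal concentration free. However, it is potent, the pieces are small, and the doses span a tenfold range. Sixteen hours of exposure can also deplete some protein kinase C isoforms after first activating them. That would complicate a claim about mechanism, but she asks only whether the compound lowers the mRNA, and the long incubation gives existing transcripts time to decay. The inactive 4α analogue covers nonspecific effects of a similar molecule.

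Finally, we carry the RNA to the Ct value. Dying adipocytes could mimic repression, but lactate dehydrogenase release should reveal substantial damage. Lipid can reduce column yields, yet that loss should affect target and reference transcripts alike. The references might respond to treatment, but she has two validated ones. Stromal cells also contribute RNA, though a large shift in cell numbers within sixteen hours is improbable, and her question concerns the whole explant. The enzyme's secretion and translational control do not matter here, because she makes no claim about activity.

She should go ahead as designed. I am fairly confident that none of these risks is large enough to mislead her, and that the comparison within rats will show whether the compound lowers this mRNA in explants at these doses after sixteen hours.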